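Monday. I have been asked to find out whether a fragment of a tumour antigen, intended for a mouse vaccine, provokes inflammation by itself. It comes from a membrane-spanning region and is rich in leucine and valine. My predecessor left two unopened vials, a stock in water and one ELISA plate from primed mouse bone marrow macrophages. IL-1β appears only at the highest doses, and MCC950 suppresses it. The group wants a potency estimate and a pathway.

That composition suggests a strongly positive GRAVY score, so the stock may be mostly suspended solid. I could be underestimating potency while measuring an NLRP3 response to engulfed particles. Warming it or adding a little DMSO now is unlikely to rescue it.

I will open a fresh vial and dissolve the powder directly in neat DMSO at 1 mM. The volume in µL is 1,000,000 × net mg ÷ molecular weight. I will pilot 0.1–10 µM, watching 1 µM and below closely, with 1% DMSO throughout and a check that the cells tolerate it. After three hours I will measure IL-1β and LDH, then pick a dose on the rising part of the curve.

Before naming a pathway, I need to inspect both preparations at 200× beside vehicle and repeat MCC950 on each. If only a particulate preparation is sensitive, I will suspect an artefact.

The evidence comes from candidalysin in one human cell line, and other laboratories report mixed results. I must establish doses and pathway dependence for this peptide and these cells myself.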